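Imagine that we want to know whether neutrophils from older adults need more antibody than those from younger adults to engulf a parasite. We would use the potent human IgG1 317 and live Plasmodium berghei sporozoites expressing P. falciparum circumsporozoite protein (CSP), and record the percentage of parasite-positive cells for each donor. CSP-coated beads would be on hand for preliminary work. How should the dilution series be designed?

Begin with how a reading arises. As a simple model, uptake at concentration c is B + A × c/(K + c), where B is background, A is the maximum antibody-driven increase and K is the half-maximal concentration. Our question concerns K. When c is far above K, the reading approaches B + A, and differences in K disappear. The doses must therefore bracket K.

Borrowing the bead range assumes that K is similar for both assays, and it is not. Bead uptake is strong above 1 µg/mL and nearly gone under 100 ng/mL, but sporozoites are readily engulfed at 5 ng/mL. Closely packed native CSP is one conceivable reason, and differences in washing and spinning are another. Either way, 5 ng/mL is the place to begin.

Because K may depend on handling, standardize it. Centrifuge 10,000 sporozoites with antibody for 7 minutes at 2,500 g, then shake at 37°C for 25 minutes. Leave them unwashed, add 10,000 neutrophils, centrifuge for 5 minutes at 2,500 g and incubate for a further 25 minutes.

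Next obtain B from matched N297G antibody, which opsonizes but cannot drive uptake. Only readings clearly above it demonstrate a response.

Then locate the response cheaply. Put beads and parasites through that same procedure at 0, 5, 100 and 1,000 ng/mL, with N297G, one donor, and equal volumes and target counts. Check viability at the upper doses, since the LS form of 317 kills sporozoites directly at 500 ng/mL. A response from both targets at 5 ng/mL points toward handling. A parasite response only at higher doses means the range must rise.

Finally, one positive reading cannot determine both A and K. If 5 ng/mL works, try fivefold dilutions from 125 to 0.04 ng/mL, plus 1 µg/mL. Adjust until the series spans baseline to plateau, and use that series for every donor in both age groups.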